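A feeding rat that ignores a filament pressed against its chin is easily mistaken for numb. Yet filament sets made for paws often stop at 15 g, and the chin of a rat busy eating can need twice that force.

Similarly, a long segment of rat lymph vessel usually keeps contracting under a pressure gradient that slows a short one, probably because its greater resistance leaves too little shear on the wall. Both preparations can respond, but the stimulus was sized for something else.

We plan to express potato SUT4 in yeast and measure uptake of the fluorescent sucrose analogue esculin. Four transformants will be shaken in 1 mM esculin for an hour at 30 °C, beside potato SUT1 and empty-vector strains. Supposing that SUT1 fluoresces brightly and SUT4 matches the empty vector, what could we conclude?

One input is being used to judge two different responders. Whichever needs more may give nothing measurable, so a difference of degree looks absolute. Here 1 mM esculin is the paw filament, high-affinity SUT1 is the short vessel, and low-affinity SUT4 is the long one.

We could conclude only that uptake was undetectable at that concentration. Functional SUT4 can sit at background in 1 mM esculin, probably because too few transporters are occupied, and a bright SUT1 control cannot exclude this. Laboratories report mixed results, so check our strain as follows.

1. Repeat with 8 mM esculin in 25 mM phosphate buffer at pH 5, a working condition for potato SUT4. Confirm that the esculin stays dissolved.
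2. Treat empty-vector cells identically, since background can rise too.
3. Add 20 mM sucrose to parallel samples, with glucose and sorbitol as separate controls. Sucrose should remove nearly half the uptake, and the others little.
4. If the signal stays at background, test radiolabelled sucrose before recording the protein as inactive.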